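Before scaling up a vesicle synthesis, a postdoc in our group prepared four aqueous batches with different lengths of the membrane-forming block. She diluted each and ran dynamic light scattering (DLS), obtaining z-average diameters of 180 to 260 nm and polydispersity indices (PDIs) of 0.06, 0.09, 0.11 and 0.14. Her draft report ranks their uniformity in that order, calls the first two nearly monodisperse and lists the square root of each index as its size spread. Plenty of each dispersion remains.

The measurements are a useful screen, but the ranking, the widths and the words "nearly monodisperse" should come out. PDI reflects a slight curvature in an intensity-weighted correlation decay. Traces of aggregate raise it, small particles hardly affect it, and it cannot identify shape. A batch below 0.1 may therefore be broader than one at 0.14. Its square root can err in either direction, so no fixed correction helps.

She should do the following before scaling up.

1. Image all four batches by transmission electron microscopy (TEM), looking for mixed morphologies and a wide size range. Small spheres scatter too weakly for a good scattering fit to exclude them.
2. Collect small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, where R is the radius to the middle of the membrane. For R = 100 nm, that is about 0.03 nm⁻¹. Several fringes indicate a narrow distribution, while washed-out minima suggest a broad one. The minimum near 2π/T belongs to the membrane thickness, T.
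3. Fit a vesicle model with separate Gaussian distributions for R and T. Fix the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Model instrumental smearing or omit affected points near the beamstop, since smearing also dampens minima. Multilamellar or aggregated vesicles require another model.
4. Rank by σR/R, the radius standard deviation divided by its mean. This figure should decide the scale-up. As rough guides, 15% is relatively narrow and 30% is broad. These guides rest on limited evidence, so she should check them against her images.
5. Compare 2(R + T/2 + 2Rg) with the z-average. DLS tends to read higher for large, broad batches. Agreement supports the size without proving uniformity.

If X-ray time is unavailable, she can measure several hundred vesicles per batch, ideally by cryo-TEM because drying deforms them. Until then, the report should give z-averages and PDIs and leave uniformity explicitly unresolved.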